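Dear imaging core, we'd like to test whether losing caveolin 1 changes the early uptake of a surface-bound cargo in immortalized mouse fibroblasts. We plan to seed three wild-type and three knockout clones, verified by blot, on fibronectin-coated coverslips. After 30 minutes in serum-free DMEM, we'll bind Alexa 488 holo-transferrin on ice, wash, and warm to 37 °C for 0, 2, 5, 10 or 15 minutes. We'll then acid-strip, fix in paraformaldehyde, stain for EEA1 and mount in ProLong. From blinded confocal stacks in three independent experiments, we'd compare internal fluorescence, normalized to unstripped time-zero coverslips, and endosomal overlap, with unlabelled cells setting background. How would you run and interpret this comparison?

My first thought is whether transferrin suits the question. It enters through clathrin-coated pits, so it doesn't report caveolar uptake. However, you are asking whether losing caveolin 1 changes early uptake of a surface-bound cargo, and that could happen indirectly through membrane tension, lipid organization or adhesion. Transferrin is a reasonable test of that.

Differences in surface receptor number could masquerade as differences in uptake, but normalizing to each clone's unstripped time-zero signal addresses this. Serum starvation clears competing transferrin, and the iron-loaded ligand binds well on ice. Cooling perturbs membranes and microtubules and may delay the start of uptake, but both genotypes receive the same treatment, and the time course should expose a substantial lag.

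Incomplete stripping would inflate the internal signal, especially early on. The stripped zero-minute coverslips already measure that residue, while unlabelled cells account for autofluorescence. Alexa 488 is largely insensitive to endosomal pH, and fixation and mounting remove the gradients anyway. Knockout cells may spread differently on fibronectin, but whole-cell stacks are much less vulnerable to that than single planes.

Recycling matters more for interpretation. By 10 to 15 minutes, some transferrin will have left early endosomes or returned to the medium, so lower fluorescence could mean faster exit. The 2 and 5 minute points mainly reflect entry, and EEA1 overlap helps distinguish entry from subsequent sorting. Three clones per genotype also make it less likely that one clone's peculiarities drive the result.

I would go ahead as planned, and I am fairly confident the design answers your question. I would read a consistent difference in the early normalized rise as altered transferrin internalization, and a difference confined to later times as more likely reflecting sorting or recycling. Similar curves would argue against a substantial effect on this cargo under these conditions.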